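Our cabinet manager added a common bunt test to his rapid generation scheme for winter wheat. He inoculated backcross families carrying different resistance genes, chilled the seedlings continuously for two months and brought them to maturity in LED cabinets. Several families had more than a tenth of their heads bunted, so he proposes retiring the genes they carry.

Bunted heads result from host, fungus and growing conditions acting together. Long, steady chilling followed by indoor growth can let the fungus past resistance that holds outside, so the field's 10% cutoff cannot retire these genes. Their failures are unconfirmed. He should sow lines fixed for each gene outdoors in autumn, with the same spores, replicated plots and checks, for two seasons. Only genes repeatedly above 10% there should go. Little is known about which genes shift, so he should compare the verdicts individually.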